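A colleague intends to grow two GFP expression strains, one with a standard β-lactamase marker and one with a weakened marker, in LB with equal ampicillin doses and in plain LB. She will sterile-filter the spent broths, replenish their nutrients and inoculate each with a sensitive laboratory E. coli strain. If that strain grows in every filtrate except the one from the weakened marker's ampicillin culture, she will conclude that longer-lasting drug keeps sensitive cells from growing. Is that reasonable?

Her conclusion would be sound. Trouble arises when longer drug survival is used to explain better plasmid retention after induction, because in T7 cultures making GFP that gain is essentially the same without ampicillin.

Her claim concerns inhibition of a sensitive strain, and her plain LB filtrates already show whether it needs the drug. If the weakened marker's broth is inhibitory only when it began with ampicillin, the protection depends on the antibiotic, whatever explains any difference in retention. She should go ahead and, given that pattern, credit the surviving ampicillin.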